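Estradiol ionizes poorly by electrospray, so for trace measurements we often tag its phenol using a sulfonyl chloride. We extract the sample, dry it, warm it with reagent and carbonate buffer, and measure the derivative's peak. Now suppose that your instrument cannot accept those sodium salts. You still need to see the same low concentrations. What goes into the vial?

Your first choice should be quinuclidine in acetonitrile, with enough free base to mop up the HCl. Expect about the yield carbonate gives. Organic chemistry taught you to say DMAP, but that forfeits around a third of your signal with dansyl chloride and over half with pyridine-3-sulfonyl chloride. DMAP does fine with an activated aryl fluoride, MPDNP-F, so pair the base with the reagent. The evidence here is modest, so react equal amounts using quinuclidine and buffer, desalt both the same way, and compare the raw product peaks yourself.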